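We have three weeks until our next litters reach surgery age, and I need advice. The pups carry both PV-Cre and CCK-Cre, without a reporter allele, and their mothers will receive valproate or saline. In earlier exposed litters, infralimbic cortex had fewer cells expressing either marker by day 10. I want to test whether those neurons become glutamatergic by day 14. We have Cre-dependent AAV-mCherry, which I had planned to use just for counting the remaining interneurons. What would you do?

I would target the missing neurons directly. Cells that recently stopped showing a marker's transcript and protein can still contain Cre, so viral labeling need not be confined to the remaining interneurons.

First, stain day 10 tissue from both groups for Cre protein alongside both markers, using separate sections for marker proteins and transcripts. In each pup, divide the Cre-positive cells lacking both markers by the Cre-positive total. Saline pups give your baseline. Proceed if valproate increases this fraction while the total stays level. Do this check even if time is tight, because the evidence is slim and nobody knows how long Cre stays. If it has gone, inject earlier.

Second, replace the AAV, which takes weeks to peak, with a Cre-dependent herpes simplex vector. Inject on day 10 and collect on day 14.

Third, count all mCherry cells and then score the markers, GABA and VGLUT1. Marker-negative cells are your main candidates, and calling them leak could erase much of the effect. Measure leak in Cre-negative pups, and check cell loss with apoptosis staining and total neuron counts.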